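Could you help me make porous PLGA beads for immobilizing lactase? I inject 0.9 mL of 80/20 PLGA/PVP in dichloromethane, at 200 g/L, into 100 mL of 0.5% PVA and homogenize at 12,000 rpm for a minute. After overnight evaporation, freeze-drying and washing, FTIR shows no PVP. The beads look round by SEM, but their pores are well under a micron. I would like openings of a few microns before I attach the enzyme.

Your oil phase is only 0.9% of your bath volume. That is below dichloromethane's solubility in water, about 1–1.5%, which sounds ideal for hardening beads before PVP leaks away. However, micron-scale pores at 80/20 call for a ratio somewhat above saturation, around 2–2.5%. Your droplets may be setting while their PVP domains are still tiny, although that explanation is untested.

Raise the injection to 0.02 × 100 mL = 2 mL, keeping the solution at 200 g/L. Resist adding extra, because by 3–4 mL you should expect small pores again, or none.

Alongside that batch, make others with 1.5, 2.5 and 3 mL, mixing and evaporating them identically. Support for the range is narrow, and your polymer grades or vessel could shift it. Measure pores on several washed beads from each, and adopt the volume that gives the widest.

If you then want more, stay at that volume and move the blend to 70/30. I would not etch your present beads with alkali, since their pores would probably remain mostly submicron.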